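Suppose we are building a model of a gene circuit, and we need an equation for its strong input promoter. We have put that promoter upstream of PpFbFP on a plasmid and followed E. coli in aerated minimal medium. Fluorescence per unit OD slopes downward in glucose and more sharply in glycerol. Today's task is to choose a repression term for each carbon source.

Before you write that term, ask whether there is any repression to model. Heavily expressed PpFbFP, like EcFbFP, can produce just this pattern from a constant promoter. Some of the protein gets degraded. Flavin supply may also lag behind synthesis, although that is unproven. Fit these curves directly and you could build a reporter defect into every circuit prediction.

So collect the input data again with iLOV, alongside GFP in the same vector and host, behind the same promoter. Use both carbon sources, and keep everything aerated because GFP needs oxygen. That comparison matters most, since the evidence for iLOV covers few conditions.

Now take fluorescence/OD, subtract the ratio for nonexpressing cells, and call the result c. Where ln(OD) is straight, its slope is μ. Over the same interval, the slope of ln(c) is s. Net fluorescence production per biomass is c(μ + s).

Notice that this equation cannot tell you why production changes. Only if GFP confirms the decline should you consider a repression term. If both reporters hold level, give each medium a constant rate.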